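You see scattered glowing cells in an epithelial culture, its barrier tests as intact, and you conclude that your reporter entered the sheet from above. You may be wrong. Unpolarised cells can lie on top and take it up, while the sheet stays sealed and dark. Viewed from overhead, they all look like members.

Now picture a bacterial mutant that hardly adheres. In a slowly perfused chamber, its cells settle on the floor, take up stain and get measured as biofilm. Until you flush the chamber harder, its defect can look milder than it is.

Each time, something that was merely close has been counted as incorporated.

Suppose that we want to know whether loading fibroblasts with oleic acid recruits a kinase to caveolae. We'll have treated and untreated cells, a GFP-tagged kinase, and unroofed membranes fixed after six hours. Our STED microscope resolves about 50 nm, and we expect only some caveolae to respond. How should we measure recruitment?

Think of the caveola as the sheet, or the anchored biofilm. What is merely close? You have to know that caveolae commonly adjoin clathrin-coated structures. If treatment sends the kinase to their rims, overlap with caveolin1 can rise, and we'd report recruitment to the wrong place. Randomized coordinates and a uniform membrane marker would leave us just as confident, because neither captures that pairing.

We have no flush for clathrin, and it lies in the same plane, so a side view won't help. We label it as a third colour, in treated and untreated samples alike. Remember that either a real subset partner or a clathrin protein can give about 20% overlap. So score each caveola for kinase within 75 nm of its centre, and group them as near or far from clathrin. Start at 100–150 nm from the edge, and vary that, because the cutoff is unvalidated. Claim recruitment only if the increase holds in the far group.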